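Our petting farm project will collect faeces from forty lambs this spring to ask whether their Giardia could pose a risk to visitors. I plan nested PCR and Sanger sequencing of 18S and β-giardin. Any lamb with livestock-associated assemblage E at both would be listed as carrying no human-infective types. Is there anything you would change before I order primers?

Order primers for glutamate dehydrogenase (GDH) as well, and use all three assays on every sample. In cats, your two genes can both show the host-adapted assemblage while GDH reveals potentially zoonotic B. Be prepared for something similar in lambs, though the benefit depends on the host, and in dogs GDH contributes little.

Find out what your own assays can see. Spike Giardia-free lamb faecal extract with B DNA alone and with B plus E at several ratios and dilutions. Test these in replicate at each locus, including blanks. If B comes back reliably, you can say "no B detected" down to that ratio. If it drops out consistently, a different assay is worth trying, and if it drops out sporadically, try more replicates. Until that is resolved, leave the status of apparently negative lambs undetermined. Do this before paying for deep sequencing.

For the farm samples, rerun disagreements with blanks and note which genes produced sequence. Drop the "no human-infective types" category, and report the minimum number of lambs carrying A or B.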